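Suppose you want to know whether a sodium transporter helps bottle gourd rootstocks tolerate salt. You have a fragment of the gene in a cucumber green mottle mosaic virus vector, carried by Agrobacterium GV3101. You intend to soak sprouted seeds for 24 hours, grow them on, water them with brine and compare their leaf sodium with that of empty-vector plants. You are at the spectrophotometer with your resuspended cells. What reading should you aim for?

Aim for an OD600 of 0.4, well below the 0.8–1.0 you would inject into cotyledons. Use 10 mM MgCl2, 10 mM MES and 100 µM acetosyringone, leave the radicles partly out of the liquid, and keep the seeds dark at 20–23°C. Treat some with a phytoene desaturase construct too, because its bleaching lets you see silencing. You can expect some ninety percent of those seedlings to bleach. Go up to 1.0 and you get only about a quarter, so your sodium average would come largely from unsilenced plants, and an important transporter could look irrelevant.

Now, why should more bacteria give less silencing? We don't know. Perhaps the excess stresses the seedlings or sets off their defences. Or perhaps the bacteria use up the oxygen around the seeds. Those are guesses, but the drop itself is real.

For another crop, vector or soaking time, nobody can promise you the same optimum, so you would first compare 0.2, 0.4 and 1.0 with the bleaching marker. For this salt experiment, dilute to 0.4.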